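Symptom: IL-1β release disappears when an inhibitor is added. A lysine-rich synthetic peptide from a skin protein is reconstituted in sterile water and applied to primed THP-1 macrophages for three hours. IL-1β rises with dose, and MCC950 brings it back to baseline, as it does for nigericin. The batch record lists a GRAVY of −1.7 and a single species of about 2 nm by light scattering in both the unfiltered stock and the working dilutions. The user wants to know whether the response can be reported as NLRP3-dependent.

Likely explanation: The peptide response depends on NLRP3, as the inhibitor indicates.

This pattern deserves suspicion when a hydrophobic peptide, with a strongly positive GRAVY, has been prepared in water. Synthetic candidalysin, for example, can remain largely as microparticles, which understate its activity and may activate NLRP3 when engulfed. The remedy there is to dissolve the powder in neat DMSO, test around 1 µM and below, and look for particles before naming a pathway. Laboratories disagree about this effect, so check it for any such peptide you use.

Here, the batch record settles the question. The peptide is hydrophilic, and the unfiltered solutions contain only a species of molecular size. Micrometre particles would have dominated the scattering, so there is no reason to change solvent.

Action: Keep the water stock. Complete the usual controls by comparing with vehicle, measuring LDH release and confirming mature 17-kDa IL-1β by immunoblotting. Then report the response as NLRP3-dependent in these cells, stating that the evidence comes from an inhibitor.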